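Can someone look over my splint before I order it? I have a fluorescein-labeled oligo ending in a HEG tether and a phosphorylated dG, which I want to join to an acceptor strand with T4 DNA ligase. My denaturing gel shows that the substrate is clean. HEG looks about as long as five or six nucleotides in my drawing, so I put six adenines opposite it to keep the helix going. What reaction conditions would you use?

Best answer: A flexible tether usually spans less than its stretched length, and the bases opposite it must fit that distance or loop out. HEG extends to 24.5 Å, and multiplying by 0.79 gives a typical span near 19 Å. Two stacked bases match this, but six need about 29 Å.

So order two thymidines instead. Adenines stack and probably hold the junction apart, whereas thymidines can bulge aside. At six bases, that choice is worth roughly fortyfold in product. The mechanism is inferred from yields and geometry, so run both splints if you want to confirm the benefit.

Mix 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor at 20°C. Keep ATP at or below 33 µM, since more strands the adenylated intermediate. Follow six hours on a denaturing gel, including a mismatched splint, which should usually give about a hundredth as much product. If adenylate builds up about one nucleotide above substrate, lower ATP, check pairing or wait longer. If substrate mostly stays unreacted, revisit the spacer.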